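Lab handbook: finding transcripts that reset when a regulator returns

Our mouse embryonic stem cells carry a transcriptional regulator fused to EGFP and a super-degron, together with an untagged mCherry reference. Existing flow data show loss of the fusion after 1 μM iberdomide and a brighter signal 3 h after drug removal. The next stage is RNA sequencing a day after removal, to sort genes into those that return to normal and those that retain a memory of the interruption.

1. Reset the dose before collecting RNA. After 0.1–1 μM, tagged EGFP rebounds at 3 h and drops again by 6 h. Apparent transcriptional memory could simply reflect a continuing shortage of the regulator.
2. Pilot 10 nM for 6 h, alongside 1, 3 and 30 nM. Even with ordinary mouse cereblon, 10 nM removes tagged EGFP nearly as rapidly and allows a lasting return to around 70%. Your fusion may behave differently, so test it directly.
3. Wash out every dose, keeping washed vehicle and continuously treated controls to define the normal and depleted levels.
4. Measure before treatment and 0, 3, 6 and 24 h after washing, since the 6 h point exposes relapse.
5. Compute (EGFP − background)/mCherry from geometric means in mCherry-positive cells, relative to vehicle, to correct for expression differences.
6. Use the smallest adequately depleting dose whose later readings roughly match or exceed the 3 h reading. If they fall, dose lower, because a second wash is unlikely to help.
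7. Sequence under those conditions and record protein levels at harvest, because incomplete restoration may itself keep some genes altered.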